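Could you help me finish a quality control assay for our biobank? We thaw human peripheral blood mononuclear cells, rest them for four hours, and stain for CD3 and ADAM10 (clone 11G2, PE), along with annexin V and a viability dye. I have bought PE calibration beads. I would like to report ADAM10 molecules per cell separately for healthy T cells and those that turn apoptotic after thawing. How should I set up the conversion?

Validate the stain before converting anything, because beads only count bound antibody. Apoptosis can almost abolish 11G2 binding to T cells despite increased ADAM10-dependent shedding, probably because surface phosphatidylserine holds the epitope too near the membrane.

That explanation rests on indirect evidence, so check your thawed material. Sort equal numbers of intact annexin V-positive and annexin V-negative T cells, label with membrane-impermeant biotin on ice, quench, lyse and capture with streptavidin. Compare mature ADAM10 by denaturing immunoblot, including no-biotin and cytosolic-protein controls. With 11G2 alone, report epitope accessibility and leave molecule numbers undetermined.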